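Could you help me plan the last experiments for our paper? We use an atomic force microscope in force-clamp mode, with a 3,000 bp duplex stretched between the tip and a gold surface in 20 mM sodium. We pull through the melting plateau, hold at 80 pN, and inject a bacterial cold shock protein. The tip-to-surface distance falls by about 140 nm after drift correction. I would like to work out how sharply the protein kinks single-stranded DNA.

Before fitting a kink angle, find out how many strands are pulling on your cantilever. The melted complement probably remains attached but unloaded. If your protein fastens it to the stretched strand, the tension in each halves and the molecule recoils without any kinks.

1. Predict that recoil. Record bare single-stranded DNA in your buffer and subtract its extension at 40 pN from its extension at 80 pN. Expect around 0.05 nm per nucleotide, or 150 nm here. Your result is close enough to make coupling the first suspect, though length alone cannot establish it.

2. Build a tether with the tip and surface linkers on opposite ends of one strand, and remove its partner. Check that it behaves as an extensible freely jointed chain.

3. Repeat the injection at 80 pN in the same buffer, and confirm high occupancy from binding and washout rates. If most of the 140 nm disappears, it depended on the complement.

4. Model the shape using only the new tether. Include lower forces, and fit rapid retraction curves to distinguish contour length from persistence length.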